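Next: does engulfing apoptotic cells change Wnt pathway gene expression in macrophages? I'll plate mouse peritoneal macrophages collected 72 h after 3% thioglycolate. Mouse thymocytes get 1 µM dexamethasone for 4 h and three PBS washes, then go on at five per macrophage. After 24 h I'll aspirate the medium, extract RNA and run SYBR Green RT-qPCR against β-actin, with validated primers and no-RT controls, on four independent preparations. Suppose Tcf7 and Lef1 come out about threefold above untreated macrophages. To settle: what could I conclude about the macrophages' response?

The RNA will come from everything left in the well, and aspiration alone leaves settled and bound thymocytes behind. Tcf7 and Lef1 are T-lineage transcription factors, abundant in thymocytes and barely expressed in macrophages.

Would enough thymocyte RNA survive to matter? Apoptotic and engulfed cells lose their mRNA, but 4 h of dexamethasone leaves some thymocytes alive, and I'm adding five per macrophage. If they express these genes at roughly a hundred times the macrophage level relative to β-actin, contributing just 2% of the β-actin signal would give a threefold rise. Validated primers and no-RT controls wouldn't flag these real transcripts, and all four preparations would share the carryover.

I need to wash thoroughly, sort F4/80-positive, Thy1-negative cells, and check Cd3e or Lck alongside a thymocyte-only sample. Feeding rat thymocytes and using mouse-specific primers would be cleaner, since that also excludes RNA from recently engulfed cells.

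As designed, I could conclude nothing about the macrophages' Wnt response, because leftover thymocyte RNA could readily explain the whole increase.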